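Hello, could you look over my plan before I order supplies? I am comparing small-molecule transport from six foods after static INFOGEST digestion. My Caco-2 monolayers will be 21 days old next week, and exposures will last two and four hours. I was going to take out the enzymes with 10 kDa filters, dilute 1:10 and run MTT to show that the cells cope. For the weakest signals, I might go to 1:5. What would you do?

Order 3 kDa filters and begin at 1:10, which usually keeps monolayers tight. With 10 kDa, expect a steep drop in transepithelial electrical resistance (TEER) that MTT can miss, making absorption look too high.

Results elsewhere are inconsistent, so first try all six foods at both times. Read TEER on either side of exposure, then express each well's final/initial ratio as a percentage of the medium-only ratio. Proceed where this and viability reach 80%, and dilute the rest further. Each food must pass separately at 1:5 before you use that strength.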